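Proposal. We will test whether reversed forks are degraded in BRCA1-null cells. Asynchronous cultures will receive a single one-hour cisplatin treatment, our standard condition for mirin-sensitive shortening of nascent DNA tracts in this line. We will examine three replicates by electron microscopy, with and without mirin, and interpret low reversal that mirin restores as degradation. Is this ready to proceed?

Review. Assigning a mechanism through one inhibitor can fail if a linked process shifts as well. In dendrites, blocking one type of calcium channel can reshape the voltage spike and so change entry through the others. The equivalent risk with mirin arises when repriming is elevated, as after a pre-dose. The drug then reduces detectable gaps and may encourage reversal, producing a rescue even though tracts show no degradation.

These cultures, however, get one dose, under conditions where nascent DNA is lost and mirin prevents the loss. Degradation thus has support independent of the fork counts, and recovery of both tract length and reversal justifies the conventional interpretation. I recommend running the experiment as written.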